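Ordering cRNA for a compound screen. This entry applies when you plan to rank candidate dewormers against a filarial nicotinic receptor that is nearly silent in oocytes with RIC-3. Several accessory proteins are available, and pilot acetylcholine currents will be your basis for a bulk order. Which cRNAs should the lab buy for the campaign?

A helper that produces current when added singly can produce less, or none, in a mixture. This is known for Brugia malayi ACR-16, so check your own target before ordering.

1. Test receptor plus RIC-3 alone, with each candidate, and with all candidates. Singles reveal hidden helpers, while the mixture covers receptors needing combinations.
2. Use one batch, one recording day and a proven relative, so that blanks are interpretable.
3. Repeat the winner in fresh oocytes, because small currents are noisy.
4. Once currents are large enough for screening, order receptor, RIC-3 and the best single helper, choosing the mixture only if it performs at least equally.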